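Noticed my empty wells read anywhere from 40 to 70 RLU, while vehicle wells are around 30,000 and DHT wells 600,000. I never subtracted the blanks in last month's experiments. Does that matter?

No, it doesn't matter, and last month's results stand. Subtracting a typical blank of 55 RLU changes your induction from 20.00-fold to about 20.04-fold, far less than ordinary pipetting variation. A spread of 40 to 70 RLU in empty wells is normal instrument noise, so there's no need to reanalyse anything.

Blanks start to matter when your lowest readings come within about 10 to 20 times background, which for you means roughly 1,000 RLU or less. If you normalize to Renilla, the same rule applies to that channel. For future plates, a few wells of untransfected lysate plus substrate make a better blank than empty wells, because they also capture background from the reagents.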